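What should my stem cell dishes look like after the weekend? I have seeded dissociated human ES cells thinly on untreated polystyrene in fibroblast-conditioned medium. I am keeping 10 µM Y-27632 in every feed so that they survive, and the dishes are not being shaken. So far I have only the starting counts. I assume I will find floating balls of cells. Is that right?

Best answer: Expect mostly attached, separate cells that keep self-renewing. Y-27632 blocks ROCK, weakening myosin II-dependent junctions, and in conditioned medium it also permits attachment to untreated plastic. The combination matters. At that dose, switching to mTeSR prevents attachment, whereas switching to Matrigel preserves colonies.

Keep the inhibitor present, focus on the dish floor on days 2–3, and passage every 3–4 days at about 10,000 cells/cm². The evidence comes from one laboratory, so check that your cells retain Oct3/4 and Nanog and mostly lack E-cadherin lines between neighbors.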